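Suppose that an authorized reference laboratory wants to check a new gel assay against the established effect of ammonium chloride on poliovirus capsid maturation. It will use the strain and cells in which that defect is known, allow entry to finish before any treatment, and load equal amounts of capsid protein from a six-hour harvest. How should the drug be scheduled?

Blocked entry cannot confuse the comparison, since the virus will already be inside.

Leaving an inhibitor on for hours does raise another question, because sustained treatments can lose their hold. Chilled fruit flies, for example, resume making yolk while still in the cold. In another picornavirus, continuous ammonium chloride gives normal yields although addition during exponential growth is strongly inhibitory, so a negative result demands varied addition times.

That error requires an effect that disappears under continuous treatment, and someone who reads its disappearance as absence. Poliovirus's maturation defect is known to show under continuous treatment, and the laboratory only wants to reproduce it.

The usual schedule is therefore right. Add ammonium chloride at the established dose after entry, leave it until harvest, and compare maturation cleavage with untreated cultures. A working assay should show more uncleaved precursor in the treated lane.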